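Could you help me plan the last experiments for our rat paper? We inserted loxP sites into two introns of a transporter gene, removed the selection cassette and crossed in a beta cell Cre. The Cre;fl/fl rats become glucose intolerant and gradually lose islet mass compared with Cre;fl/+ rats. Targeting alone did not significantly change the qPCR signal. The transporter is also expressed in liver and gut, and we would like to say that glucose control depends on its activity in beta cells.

Spend your remaining effort on homozygous floxed rats that have no Cre. Your affected animals carry two modified copies in liver and gut as well as islets, whereas every control retains a wild-type copy. If the modification cripples the gene, you could get this entire result with Cre contributing nothing. Cassette-free intronic sites can do that, potentially by disturbing regulation or RNA processing, and a short qPCR product can persist when protein is gone. There is little basis for estimating the odds in rats, so test your line directly.

1. Set up fl/+ by fl/+ matings without the driver. Compare the number of homozygotes with 0.25 times the number of offspring. A shortage at weaning calls for embryo genotyping, although a normal ratio does not clear the allele.
2. Measure glucose tolerance and islet mass in fl/+, Cre;fl/+, Cre-negative fl/fl and Cre;fl/fl rats matched for age, sex and background.
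3. Collect pancreas before islets decline, since missing cells would also explain missing signal. Detect the RNA on one section and the transporter on the next, confirming that the antibody does not bind other family members. RNA with no transporter in Cre-negative homozygotes points to an allele defect.
4. Look in their liver, gut and other organs for any abnormalities known from complete knockouts. These would suggest a general loss of function.

Write the paper according to how those rats turn out. If their protein, islets and glucose handling are normal, you can claim a requirement in the recombined cells. Identify these with a reporter, because some beta cell drivers also act in the brain. If the rats are mildly affected, disclose the hypomorphism and attribute only the added impairment to deletion. If they are as impaired as the conditional animals, describe a constitutive hypomorph. It remains a useful model, but the beta cell claim would need a new allele or rescue confined to those cells.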